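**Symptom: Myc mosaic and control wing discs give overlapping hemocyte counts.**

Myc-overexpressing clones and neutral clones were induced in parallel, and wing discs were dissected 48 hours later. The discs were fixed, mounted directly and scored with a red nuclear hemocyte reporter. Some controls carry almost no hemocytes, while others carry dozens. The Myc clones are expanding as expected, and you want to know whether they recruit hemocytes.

**Likely cause:** Direct mounting preserves a variable layer of loosely stuck cells. Recruited hemocytes appear more firmly attached, so washing selects for them.

**Remedy:** Fix new discs in 4% paraformaldehyde for 30 minutes at room temperature. Give three or four gently rotated 10-minute washes in PBS with 0.1% Tween-20. Expect controls to fall to a few cells each. Their greater loss is the difference you are measuring, so do not return to unwashed discs.

**Confirm locally:** Not every lab sees this separation. Sample controls and a known recruiting genotype at every wash from zero through five, and after any full staining protocol. Plot the counts, choose a point with consistently low controls and retained cells on positives, and use it unchanged on independent samples. Look also for larger hemocyte nuclei on competing discs, which suggest flattening.

**If overlap persists:** High, scattered controls call for more washing. If even positive controls are bare, reduce the force or number of washes.

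**Reporting:** Give wash-resistant hemocytes per disc, including wash count, length and agitation.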